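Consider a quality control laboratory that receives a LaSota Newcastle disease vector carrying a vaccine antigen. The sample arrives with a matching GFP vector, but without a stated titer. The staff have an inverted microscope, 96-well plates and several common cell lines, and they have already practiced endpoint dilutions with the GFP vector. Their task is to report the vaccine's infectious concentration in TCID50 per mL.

Choose cells on which the vaccine itself leaves unmistakable damage, beginning with adherent Vero in serum-free VP-SFM. Replication alone does not ensure visibility. DF-1 can appear normal, and HEK293 can show so little rounding that the titer comes out low. Practice with GFP may conceal this, because appearance varies with construct and medium.

Seed 15,000 cells per well in 100 µL of glutamine-supplemented medium. After one day, substitute 100 µL of diluted virus containing 1 µg/mL TPCK-trypsin, and incubate at 37°C. On days 4 and 7, record aggregates or monolayer disruption not seen in mocks given equal trypsin.

The titer follows from log10(TCID50/mL) = x + d(S − 0.5) − log10(V). The last wholly positive dilution is 10^−x, d is the log10 dilution factor, S is the total of positive fractions from that dilution on, inclusive, and V is the inoculum in mL.

Vero's advantage has not been widely tested. For each new construct, compare cells and media on triplicate plates, favoring early, distinct damage, the highest titer and healthy mocks.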